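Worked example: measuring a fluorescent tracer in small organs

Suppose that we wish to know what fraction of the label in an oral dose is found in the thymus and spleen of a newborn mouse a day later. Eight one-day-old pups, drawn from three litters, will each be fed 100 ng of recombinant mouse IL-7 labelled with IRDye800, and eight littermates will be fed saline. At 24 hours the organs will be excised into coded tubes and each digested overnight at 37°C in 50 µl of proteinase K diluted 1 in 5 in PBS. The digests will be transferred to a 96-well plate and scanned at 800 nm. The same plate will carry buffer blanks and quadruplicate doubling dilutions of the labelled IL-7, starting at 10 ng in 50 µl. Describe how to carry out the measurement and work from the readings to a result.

Consider what the dye goes through. It spends a day in the pup, where it may be separated from IL-7, and then a night in warm protease. Proteinase K cuts peptide bonds and leaves the fluorophore intact, and the dye should tolerate near-neutral PBS at 37°C in a closed, dark tube. Digestion could relieve quenching between neighbouring dyes or alter their surroundings, but a small, lightly labelled protein has little quenching to relieve. I would roughly expect a shift of tens of percent at most, which would not change the order of magnitude of uptake. You can check this by digesting some standard with spare control tissue alongside the samples.

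Separation from IL-7 in the pup would matter if you were claiming delivery of intact cytokine. Since you want the fraction of label, dye on fragments properly counts.

Remove the organs with clean instruments, avoiding the brightly labelled gut, then rinse, blot and weigh them. Digest them in the dark, mix until dispersed, spin down the condensation and transfer each entire digest. Match the well volumes, remove bubbles and scan at one focus and an unsaturated intensity. Make the standards from the dosing stock, and continue for about eleven doublings to roughly 10 pg, because the organ signals may be small.

Subtract the buffer blank, fit the linear range of the standards and convert each reading to nanogram equivalents of labelled IL-7. Subtract the mean for the same organ from saline-fed littermates, and correct for any digest left untransferred. Divide by 100 ng to obtain the fraction, so that a net 0.2 ng, for example, is 0.2% of the dose. Report thymus and spleen separately, showing pups by litter, and give an upper limit for readings within the control scatter. The result is the percentage of administered label present in each organ at 24 hours.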